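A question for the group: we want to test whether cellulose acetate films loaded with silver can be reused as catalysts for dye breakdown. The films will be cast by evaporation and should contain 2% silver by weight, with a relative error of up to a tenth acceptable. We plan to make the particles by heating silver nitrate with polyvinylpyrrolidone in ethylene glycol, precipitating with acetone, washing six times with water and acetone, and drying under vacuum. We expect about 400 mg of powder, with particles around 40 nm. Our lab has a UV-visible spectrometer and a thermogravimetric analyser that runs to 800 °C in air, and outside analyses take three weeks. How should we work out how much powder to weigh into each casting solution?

Your powder will be silver plus whatever polymer and solvent survive washing. Treating it as pure silver would break your tolerance once those extras exceed a tenth of its mass, so it helps to see how close they might come.

A 40 nm particle with a dry polyvinylpyrrolidone coat one or two nanometres thick carries polymer equal to about 15–35% of its metal volume. Silver is nearly nine times denser, so that is only 2–4% by mass. Reaching 10% would take a dense coat about five nanometres thick, which is more than I would expect from adsorption alone.

Free polymer is less predictable, because the synthesis often starts with more polymer than silver, and acetone precipitates both. If each wash removes four-fifths of it, six leave essentially nothing. If acetone-rich washes remove only a third each, nearly a tenth of the starting polymer remains, which could matter. Proper redispersion in water should put you near the first case, and should also clear nitrate and glycol.

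The UV-visible spectrum would not settle this, since the plasmon band depends on size, shape and aggregation as well as silver content. Heating in air measures it much more directly. The organics should burn away by about 600 °C, silver oxide is unstable at that temperature, and the metal neither melts nor evaporates appreciably. A 10 mg sample costs a fortieth of your batch, and a 3% loss is 0.3 mg, easily within the instrument's reach. Waiting three weeks would buy precision you do not need.

I would therefore run about 10 mg of well-mixed powder in air to 700 °C, confirm that the mass has levelled off, and take the residue fraction as its silver content. For each film, multiply the intended total dry mass by 0.02 and divide by that fraction. If the residue were 96%, a one-gram film would need 20.8 mg of powder and 979.2 mg of cellulose acetate. I expect the correction to be only a few percent, and I am confident this will put your starting loading within tolerance.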